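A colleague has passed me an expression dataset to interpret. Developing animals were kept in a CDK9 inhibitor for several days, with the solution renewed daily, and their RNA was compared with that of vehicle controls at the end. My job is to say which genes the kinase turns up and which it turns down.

I cannot assign directions from this endpoint. Target phosphorylation can recover despite renewed drug, and transcripts can rebound even without that recovery, so an elevated gene may first have fallen. I need RNA and polymerase II phospho-Ser2 blots from the first few hours through to harvest. At each time, I will divide normalised phospho-Ser2 by its value in matched controls, then read each gene's direction from the earliest samples clearly below one. Without new material, I will describe these as possibly compensatory responses to long exposure, with kinase activity unknown.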